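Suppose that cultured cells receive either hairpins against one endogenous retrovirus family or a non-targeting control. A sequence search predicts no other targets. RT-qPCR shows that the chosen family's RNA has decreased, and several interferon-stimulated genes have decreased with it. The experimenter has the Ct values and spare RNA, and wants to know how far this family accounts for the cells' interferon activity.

Start from what the cell senses. In a simple model, the stimulus is S = Σ wᵢxᵢ, where xᵢ is family i's RNA abundance and wᵢ its potency. If knockdown leaves a fraction fᵢ, the stimulus lost is Σ wᵢxᵢ(1 − fᵢ).

Assigning that whole loss to the target assumes fᵢ = 1 for every other contributor. However, S activates interferon and NF-κB, which can drive retroviral promoters. Lowering one term could therefore lower others without any base pairing for a search to detect. This feedback is unproven and evidence for cross-family decreases is limited, so the fractions must be measured.

Choose about five other expressed families, including distant ones, and use primers that cannot amplify the target. Assay each hairpin separately, resting and stimulated, with no-reverse-transcriptase controls. Then calculate:

ΔCt = Ct(family) − Ct(reference)

fᵢ = 2^−[ΔCt(knockdown) − ΔCt(control)]

A family counts as spared only when its confidence interval excludes a meaningful decrease. If several fall, the unknown weights prevent apportioning the effect. Attribute it to reduced expression of several families after targeting one.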